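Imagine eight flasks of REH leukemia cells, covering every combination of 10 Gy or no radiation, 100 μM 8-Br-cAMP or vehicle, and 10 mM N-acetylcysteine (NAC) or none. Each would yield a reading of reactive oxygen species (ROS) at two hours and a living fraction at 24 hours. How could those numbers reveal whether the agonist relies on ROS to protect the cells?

A cell counted as alive must survive both its drugs and its radiation. Let U be the fraction alive with the drugs alone, and K the fraction of those that radiation kills. Irradiated viability is then I = U × (1 − K), which gives K = 1 − I/U.

If the agonist lowers killing from K₀ to K₁, the proportion it prevents is P = (K₀ − K₁)/K₀. The four flasks without NAC give one value of P, and the four with NAC give another.

Comparing them is meaningful when the drugs do not themselves destroy the culture. That condition breaks down when B-cell precursor leukemia cells receive NAC with 8-CPT-cAMP, a pairing that causes heavy apoptosis without radiation. These flasks contain 100 μM 8-Br-cAMP, with which NAC adds no killing in REH cells, so the ordinary comparison holds.

Keep NAC and calculate both values. If ROS fall while P holds steady, conclude that the evidence is against dependence. If P falls along with ROS, treat dependence as supported and confirm it using a second scavenger.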